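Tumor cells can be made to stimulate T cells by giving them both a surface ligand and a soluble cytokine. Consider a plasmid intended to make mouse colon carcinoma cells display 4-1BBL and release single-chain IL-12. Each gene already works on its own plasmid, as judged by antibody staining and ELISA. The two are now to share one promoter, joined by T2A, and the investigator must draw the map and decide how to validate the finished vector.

Normal secretion from a 2A construct does not show that its other product has reached the surface. 4-1BBL is a type II membrane protein, and placing it after IL-12 can nearly abolish display while cytokine output looks healthy. That arrangement is tempting because it spares the receptor-binding C-terminus about twenty leftover 2A residues, but losing display costs far more.

Put the ligand first. After the Kozak sequence, place full-length 4-1BBL with its signal anchor, no added signal peptide and no stop codon. Add T2A, then IL-12 and the final stop codon. Retain the p40 signal peptide and omit that of p35.

Transfect alongside the separate plasmids at equal total DNA mass. About 48 hours later, stain intact cells for flow cytometry and assay the medium by ELISA, rejecting the construct if either product is lost. Then test it in immune-cell co-culture, and immunoblot for uncleaved protein if activity is weak.

Support for this rule is limited to this pair, with T2A, in one cell line. Building the reverse order will show whether it holds in yours.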